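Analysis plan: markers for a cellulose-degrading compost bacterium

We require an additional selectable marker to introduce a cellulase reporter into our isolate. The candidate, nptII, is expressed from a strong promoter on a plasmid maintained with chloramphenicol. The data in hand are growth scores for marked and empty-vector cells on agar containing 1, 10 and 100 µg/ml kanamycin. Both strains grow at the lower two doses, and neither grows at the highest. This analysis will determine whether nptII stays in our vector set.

Each growth score arises from a gene, drug, dose and medium acting together. Matching scores may therefore reflect an unsuitable drug or medium, or a window lying between doses, and cannot alone justify dropping nptII.

We will titrate kanamycin, neomycin and G418, all substrates of the enzyme, on agar and again in broth. Each drug gets its own series because doses do not transfer between analogues. We will start with 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, extending upward if the control survives. The strains will occupy opposite halves of each plate.

For each combination, the window extends from the lowest dose fully inhibiting the control to the highest supporting marked cells. Where both stop together, we will subdivide the preceding interval, since usable windows can be narrower than twofold.

We do not know that any alternative will work in this isolate. Because dense inocula can overstate resistance, acceptance requires fresh, PCR-confirmed transformants and a clear no-DNA control. Verdicts will be reported by drug and medium, with untested combinations left open.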